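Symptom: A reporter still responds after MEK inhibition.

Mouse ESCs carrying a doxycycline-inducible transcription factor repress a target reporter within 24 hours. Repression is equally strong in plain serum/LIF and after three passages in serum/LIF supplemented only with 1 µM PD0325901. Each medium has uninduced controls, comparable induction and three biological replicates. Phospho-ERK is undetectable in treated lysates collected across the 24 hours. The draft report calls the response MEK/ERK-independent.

Assessment: The conclusion is sound, and nothing needs fixing.

A surviving response can mislead when MEK is inhibited using 2i. That medium contains CHIR99021, which allows phospho-ERK to reappear from about 8 hours after feeding despite 1 µM PD0325901, whether or not a transgene is induced. Nanog autorepression, for example, continues in 2i although PD alone abolishes it.

These cultures contain no CHIR. PD alone in serum/LIF normally maintains suppression for 24 hours, and the lysates show that it did so here. Experience varies among laboratories, which makes that blot the right check for any new line.

Action: Complete the usual analysis. Subtract background from the reporter medians, calculate 1 − (induced/uninduced) for each replicate within each medium, and present the values beside the phospho-ERK blot and induction controls. Report that this repression does not require MEK/ERK under the conditions tested. There is no need to titrate inhibitors or change media. Recheck phospho-ERK if you later add CHIR or lengthen the assay.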